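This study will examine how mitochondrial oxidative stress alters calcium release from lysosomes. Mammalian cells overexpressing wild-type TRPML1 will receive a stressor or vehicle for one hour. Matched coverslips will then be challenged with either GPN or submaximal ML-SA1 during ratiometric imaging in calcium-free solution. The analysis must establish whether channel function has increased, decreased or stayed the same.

The primary outcome will be a pair of treated-to-vehicle ratios, one per probe, computed from baseline-corrected peaks within each preparation. Agreement between probes will not be a quality criterion, because it would discard the expected result. Persistent oxidant activation can partly empty lysosomes while enhancing gating enough to enlarge the agonist peak, overexpression notwithstanding.

A reduced GPN response with an increased ML-SA1 response will be classified as probable tonic activation, pending whole-endolysosome recordings. Reductions in both will be classified as probable depletion, with sensitization unresolved.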